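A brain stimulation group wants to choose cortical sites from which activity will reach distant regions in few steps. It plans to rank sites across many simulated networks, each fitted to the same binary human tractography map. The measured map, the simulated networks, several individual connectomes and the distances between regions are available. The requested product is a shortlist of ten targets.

Tractography networks arise from fibres that mostly join nearby regions. Two neighbours of one region are therefore often linked themselves, so short edges close many triangles. Long edges are scarcer and often join hubs.

Now move an edge to an empty position of similar length. The length distribution barely changes. Moving a short edge tends to break triangles, shifting the clustering distribution. Moving long edges can transfer hub status while leaving histograms similar, because histograms ignore node identity.

The customary score is max(KS) = max over m and x of |Fₘ(x) − Gₘ(x)|, where F and G are the measured and simulated cumulative distributions and m covers degree, clustering, betweenness and length. It should thus chiefly detect short-range errors.

Choosing targets requires measures that retain identity. For measured edges E and simulated edges S, calculate recovery |E∩S|/|E| and false fraction 1 − |E∩S|/|S| within bands cut at 30 and 90 mm. Add degree rank correlation, and require agreement comparable to that between individuals before ranking sites.

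The triangle explanation is likely but unproven, so check it by rewiring your own map and watching clustering.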